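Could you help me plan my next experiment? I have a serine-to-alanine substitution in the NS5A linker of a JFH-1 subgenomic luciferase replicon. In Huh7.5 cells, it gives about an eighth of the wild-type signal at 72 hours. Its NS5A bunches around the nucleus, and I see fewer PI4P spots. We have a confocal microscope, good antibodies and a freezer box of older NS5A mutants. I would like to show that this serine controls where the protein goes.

The usual next step is to express NS3-5B from a plasmid, but that cannot establish what happens during replication. Some mutants cluster from plasmids yet look normal in replicons, and a normal plasmid image would not clear yours.

Your priority is to learn whether any equally weak replicon looks this way.

1. Find two mutants in your freezer with roughly eightfold defects in a separate region, such as domain II.
2. Divide each 72-hour luciferase reading by its four-hour reading, then by the wild-type ratio. Confirm that replication and NS5A levels both match your mutant's.
3. Stain all three alongside wild type and a polymerase-dead background control.
4. In randomly chosen positive cells, measure each punctum's shortest distance to the nuclear outline, and count puncta separately. Compare per-cell summaries across independent experiments.

If only your mutant clusters, low replication alone does not explain it. If the controls cluster too, specificity remains unproven. Give PI4P counts less weight, since they can fall in controls with normal distribution. Experience differs between labs, so verify how these controls behave in your cells.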